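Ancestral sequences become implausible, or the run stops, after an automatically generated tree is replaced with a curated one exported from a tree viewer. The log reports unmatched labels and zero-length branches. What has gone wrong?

Most likely, the viewer altered the tip names and dropped or rounded the branch lengths on export. Compare both tree files in a text editor.

1. Look for added quotes, annotations, truncated names or spaces replacing underscores. Compare sorted name lists from the tree and alignment, and make them match exactly.
2. Check for missing or zero lengths, which can force impossible reconstructions because zero allows no substitutions. Export plain Newick at full precision, then re-estimate lengths on the fixed topology (-te in IQ-TREE).
3. If zeros occur only at edited nodes, suspect arbitrarily resolved polytomies. Resolve them with a constrained search (-g).

If exporting still fails, edit the original tree with ape or ETE. Before rerunning, check the root and identify your ancestor by its descendants, since node numbers can change.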